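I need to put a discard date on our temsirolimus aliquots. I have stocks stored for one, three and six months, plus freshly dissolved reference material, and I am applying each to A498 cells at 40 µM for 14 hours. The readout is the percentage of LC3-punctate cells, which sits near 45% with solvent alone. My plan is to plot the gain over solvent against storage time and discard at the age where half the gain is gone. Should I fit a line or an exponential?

Hold off on either fit until you know whether fresh drug produces a gain at all. With so many cells punctate at rest, working temsirolimus may empty them by accelerating autophagosome breakdown. A dead aliquot would then score higher than a good one, and your discard rule would be meaningless. That behaviour is documented only narrowly, so check it in your cells.

Test fresh material against solvent in three or more independent runs, adding arms with 40 µM chloroquine alone and combined with drug. Count cells with over 20 puncta among at least 200, blot LC3-II against actin, and monitor viability. Chloroquine alone must cause accumulation.

If fresh drug lowers both measures and chloroquine stops that, use its treated-to-solvent ratios as your acceptance window. An aged stock must land inside it, show the same chloroquine reversal, and abolish phospho-S6 without chloroquine. Stocks that leave LC3 unchanged or raised need retesting.

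For the date itself, titrate each stock against phospho-S6/total S6 and model potency over storage time. A saturating dose can hide substantial degradation.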